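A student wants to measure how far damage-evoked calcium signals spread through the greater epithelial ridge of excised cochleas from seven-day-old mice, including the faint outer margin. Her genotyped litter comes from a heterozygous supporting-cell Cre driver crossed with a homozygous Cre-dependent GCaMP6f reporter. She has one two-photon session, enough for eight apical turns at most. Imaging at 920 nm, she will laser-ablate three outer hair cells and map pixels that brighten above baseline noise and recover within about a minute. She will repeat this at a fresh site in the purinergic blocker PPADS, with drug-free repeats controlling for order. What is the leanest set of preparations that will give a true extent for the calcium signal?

Her cross gives every pup one reporter copy and about half of them Cre, so indicator dosage is uniform and littermates with essentially no GCaMP are already available. Patchy recombination could leave holes in a map, but resting fluorescence should reveal those. GCaMP also buffers calcium, although that is unlikely to reshape greatly a wave carried mainly by extracellular ATP.

The 920 nm light excites more than the indicator, however. Mitochondrial flavoproteins also emit green, and their fluorescence can rise and recover with metabolic demand over her time window. Ablation releases ATP, which also makes ridge cells shrink and changes light scattering. These effects should be trivial beside the bright centre of the wave. At the margin, where anything above noise counts, they could add distance. Requiring recovery excludes the lasting fluorescence of a burn, but lets these reversible changes through.

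PPADS cannot settle this, because blocking purinergic signalling could remove the metabolic and shape responses along with the calcium. It is also coloured and may absorb some emission, but her extent comes from the drug-free maps, so that does not bias it. The repeats already cover order and rundown without extra tissue.

What she lacks is the same injury in tissue without the indicator. One Cre-negative pup supplies two turns, each with several sites, enough to reveal a reproducible intrinsic signal. That leaves six turns from three positive pups, about the minimum for seeing variation between animals.

Use eight turns: six from three Cre-positive pups, treated as planned, and two from a Cre-negative littermate, ablated and imaged identically without drug. Count the margin as calcium only where absolute brightening exceeds that in the negative turns at the same distance. Intrinsic brightening is a risk and may prove negligible, but I am fairly confident this set will give a sound detectable extent.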